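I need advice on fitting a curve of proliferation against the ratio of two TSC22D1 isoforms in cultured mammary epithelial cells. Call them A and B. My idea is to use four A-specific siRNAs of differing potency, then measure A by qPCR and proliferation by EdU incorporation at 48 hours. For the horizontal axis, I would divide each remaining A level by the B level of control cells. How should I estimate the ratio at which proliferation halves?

Fix the horizontal axis before fitting anything. In mammary epithelial cultures, an siRNA matching only A can also raise or lower B. That change is usually smaller than A's, but its direction can differ between siRNAs, so borrowing B from controls could misplace or even reorder your points.

Measure A, B, any other expressed isoform and a shared region for each siRNA, at the EdU dose and time. Include mock and non-targeting controls, with three independent transfections and three qPCR replicates each. Then calculate, for every sample:

Ratio relative to control = fold change in A / fold change in B.

If A fell to a quarter and B to a half, for example, the ratio would be half its control value, whereas your calculation would give a quarter.

Even a correct curve cannot establish that the ratio drives proliferation, since A loss, a shift in B or off-target effects might contribute. Fit against the measured ratios, show each isoform's level beside the curve, and report any halving point as an association.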